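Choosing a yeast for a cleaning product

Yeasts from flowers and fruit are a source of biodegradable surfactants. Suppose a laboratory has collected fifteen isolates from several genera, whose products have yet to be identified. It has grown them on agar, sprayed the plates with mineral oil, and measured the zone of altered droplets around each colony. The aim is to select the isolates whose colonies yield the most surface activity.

Zone width favors mobile surfactants, so a potent but poorly soluble product may be overlooked. How often this happens is unknown. Check every isolate with a second assay that needs no travel across agar.

Vortex an unsprayed colony in 500 µL of sterile water for 10 seconds. Place 20 µL on flat Parafilm and measure its diameter after one minute, alongside water and 1% SDS controls. Wider drops indicate greater activity. Using three independent cultures, rank recoverable activity by the drops and surface reach by the zones, and report both. Water may extract very hydrophobic products incompletely.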